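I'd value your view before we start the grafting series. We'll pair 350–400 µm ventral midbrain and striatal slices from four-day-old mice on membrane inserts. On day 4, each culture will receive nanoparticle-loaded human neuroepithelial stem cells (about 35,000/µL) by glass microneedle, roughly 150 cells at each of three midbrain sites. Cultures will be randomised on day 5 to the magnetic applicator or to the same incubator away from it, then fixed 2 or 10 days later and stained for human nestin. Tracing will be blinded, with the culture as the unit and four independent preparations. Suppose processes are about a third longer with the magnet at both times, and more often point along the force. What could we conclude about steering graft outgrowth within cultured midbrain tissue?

My first thought is that the slices supply directional cues of their own, since the striatum, host fibre tracts and needle tracks could all orient processes. But both arms share that anatomy, and randomisation follows grafting. Provided I measure control angles against the same anatomical axis, those cues would not produce a consistent difference between arms. They could still cooperate with the force, so I would limit the claim to the direction tested.

Next I wonder whether the applicator could act without pulling on the particles. There are no unloaded grafts, so a field effect on graft or host is not formally excluded. It would, however, have to add a third to process length and also bias growth along the force. A static field is unlikely to do both, and a small temperature or evaporation difference within one incubator explains the direction poorly. Force on the loaded cells is much the likeliest cause. Unloaded grafts with and without the magnet would settle the mechanism, but the treatment comparison is valid already.

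I also ask what is being traced. Human nestin separates graft from mouse tissue, but it marks progenitors and immature cells, and declines as neurons mature. Especially at ten days, it may miss the most differentiated projections. That limits what I can call these processes, although it does not remove a difference measured with the same marker at matched times.

I would conclude that the applicator increases the length of nestin-positive processes from nanoparticle-loaded human grafts by about a third and biases them along the force, with the effect present after both 2 and 10 days. If that holds across the four preparations, it is good evidence of magnetic steering of early graft outgrowth within cultured midbrain tissue. Dopaminergic identity, striatal innervation and functional connections would need their own measurements.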